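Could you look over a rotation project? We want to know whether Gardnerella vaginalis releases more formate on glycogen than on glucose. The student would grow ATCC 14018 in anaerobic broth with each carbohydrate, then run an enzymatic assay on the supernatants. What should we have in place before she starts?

Get a different strain. Although ATCC 14018 is the type strain, it gives no detectable formate in anaerobic broth, so she could mistake two negative results for evidence that the species makes none. UPII 315-A is a known producer.

Have her confirm secretion by your UPII 315-A stock in the base medium, using triplicate anaerobic cultures held at 37°C for 48 h. She should check growth by OD600 and subtract uninoculated medium from the formate readings. Then run the glycogen and glucose comparison in UPII 315-A.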